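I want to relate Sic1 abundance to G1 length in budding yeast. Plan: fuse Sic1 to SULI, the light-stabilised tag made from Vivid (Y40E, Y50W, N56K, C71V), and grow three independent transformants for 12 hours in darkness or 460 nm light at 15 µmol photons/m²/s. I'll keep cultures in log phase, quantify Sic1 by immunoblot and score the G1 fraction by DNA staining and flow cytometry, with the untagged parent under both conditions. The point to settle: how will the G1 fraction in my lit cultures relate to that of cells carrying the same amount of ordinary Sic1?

My first question is whether light changes anything about the fusion besides its amount. Vivid normally dimerises when lit, and pairing Sic1 molecules could alter their binding to Clb–Cdk1 or their phosphorylation and destruction. Three of these substitutions, Y50W, N56K and C71V, are associated with stronger dimerisation, which gives me pause. But Y40E puts a charge into the N-terminal contact that the light-state dimer depends on, and disrupts that pairing. A substantial fraction of Sic1 would need to dimerise to shift the G1 fraction, and I think that unlikely with a disabled interface at cellular concentrations.

Next I wonder whether a light-stabilised tag would protect Sic1 from its normal destruction. Light relieves the tag's own destabilising effect, while Sic1 keeps the phosphodegrons that Cdc4 recognises. I would therefore expect it still to be cleared at the G1/S transition. Sic1 generally tolerates fusions, so I have no particular reason to expect a large loss of function.

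Blue light can also stress yeast, but 15 µmol photons/m²/s is only about 0.4 mW/cm². Any effect should be small, and the illuminated parent will reveal it.

So I expect the lit cultures to have about the same G1 fraction as cells carrying the same amount of ordinary Sic1, expressed in the same way. To the extent that light raises Sic1 above the dark level, the G1 fraction should rise, and I would read that as an effect of abundance. I would use the doubling times to convert those fractions into G1 lengths.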